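A measure taken to make living samples easier to compare can erase the difference between them. I've been reading about heart cells grown from stem cells. Pacing them electrically equalises their rate, yet can hide genetic differences in the length of each electrical beat, probably because the stimulus arrives before their starting voltages diverge. Treating both lines identically is no protection.

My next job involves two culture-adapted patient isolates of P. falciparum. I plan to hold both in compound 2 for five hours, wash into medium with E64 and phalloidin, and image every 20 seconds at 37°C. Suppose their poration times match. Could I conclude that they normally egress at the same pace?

Here too, I'd see both samples only under an imposed condition that could override what separates them. E64 is my pacing, and time to poration is my beat length, though the resemblance implies no common mechanism.

Besides stopping the final burst, E64 can roughly double the wait for vacuole rupture and poration, for reasons unknown. There is thinner evidence that it conceals differences between lines. A match would therefore show only that my isolates behave alike under E64.

Labs disagree about the effect, so I'll test it in these isolates. The main recordings will have no E64, start within 4.5 minutes of washout, and use faster frames. I'll pick their length from a 30-minute E64-free pilot. With E64 in a separate arm, I'll compare the gap between isolates in each condition across independent experiments. If a gap appears only without E64, that is the one I'll report as their normal difference.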